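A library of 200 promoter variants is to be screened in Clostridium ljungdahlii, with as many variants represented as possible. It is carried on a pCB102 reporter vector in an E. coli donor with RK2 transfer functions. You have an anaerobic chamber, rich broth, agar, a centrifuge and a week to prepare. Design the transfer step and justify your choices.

Model answer: Every library member must pass through a rare event that requires two cells to remain joined. Such events are limited both by the number of pairs and by whether the surroundings let those pairs persist. Liquid allows movement, while an absorbent support probably packs the cells into lasting contact.

Here each successful pair delivers one promoter, and only about two recipients per million become transconjugants. A small or wet mating will therefore drop variants by chance, and their absence could be misread as evidence that the host cannot tolerate them. How dry the mating must be is a matter of experience with these organisms: broth is unsuitable, and fresh plates do worse than aged ones, although the size of that difference is not well established.

The design should put many cells, in very little water, on agar dried for days. Pour rich, antibiotic-free 1.5% agar, leave the plates unsealed and inverted at 37 °C for one to two days, and make them anaerobic. Per plate, combine cells from 40 mL of recipient (OD600 0.2–0.3) and 40 mL of washed donor (OD600 0.2–0.5) in about 100 µL. Spread and incubate anaerobically at 37 °C for 12–20 hours, unbagged, allowing complete drying. To increase coverage, set up more plates and keep the volume on each the same.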